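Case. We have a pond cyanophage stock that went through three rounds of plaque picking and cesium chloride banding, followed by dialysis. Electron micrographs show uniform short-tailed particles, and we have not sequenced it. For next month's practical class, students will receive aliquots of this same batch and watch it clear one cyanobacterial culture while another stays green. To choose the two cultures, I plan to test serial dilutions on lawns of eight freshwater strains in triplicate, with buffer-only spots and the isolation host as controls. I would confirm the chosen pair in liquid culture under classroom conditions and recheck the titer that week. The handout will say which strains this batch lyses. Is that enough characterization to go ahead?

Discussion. My handout depends on a cleared culture meaning that this batch killed it. What else could produce the clearing? Residual cesium chloride or an antibacterial protein from the lysate might, but banding and dialysis should have removed most of either. Any remainder would also give a zone that fades with dilution, whereas a replicating phage resolves into separate plaques. The same series would reveal killing by sheer particle load, so I will see the difference without adding anything.

Could the stock contain two phages? Uniform micrographs would miss a rare passenger or one of similar shape, and the isolation host might release a prophage that bands nearby. A strain could then be lysed by something other than the particle I think I have. Three plaque picks make a carried-over contaminant unlikely, though they cannot exclude a prophage. But when I follow that through to the classroom, nothing changes. Students get the very mixture I tested, and the handout describes that batch. Sequencing would matter if I were assigning a host range to a named virus.

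I also know that passage through another host can change which strains a phage infects, through DNA modification or selection of mutants. That would trouble me if I were growing fresh stock for the class, but I am only dividing this one into aliquots.

The stronger worry is that lawns may not predict flasks. A susceptible strain might clear too slowly under classroom lights, or an apparently resistant one might suffer at a high dose in liquid. Yet I am already confirming the actual pair under those conditions, which tests exactly what the students will see. Decay over a month is possible too, and the titer check that week covers it. Even if none of the eight strains is susceptible, the isolation host gives me a culture that clears.

None of these objections survives as a gap in the plan, and I am confident that the evidence will support the modest claim I am making. This is enough characterization, so I will go ahead as planned.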